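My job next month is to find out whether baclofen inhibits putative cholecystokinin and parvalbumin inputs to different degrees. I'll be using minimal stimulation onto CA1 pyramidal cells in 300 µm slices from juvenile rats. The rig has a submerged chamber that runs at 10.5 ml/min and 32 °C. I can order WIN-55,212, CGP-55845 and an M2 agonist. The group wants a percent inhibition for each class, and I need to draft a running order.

The flow rate is what stands out. With perfusion this fast, at 32 °C in juvenile rat CA1, a short WIN pulse is reversible. Saving WIN for last, as is customary, would leave me identifying each input after two other drugs, if the cell lasted. I can do it at the outset.

1. I'll add 10 µM NBQX and 50 µM APV, and hold at −65 mV with 100 mM K-gluconate and 40 mM KCl in the pipette. I'll stimulate just above threshold in stratum pyramidale, 10–20 µm from the soma, every 10 seconds.

2. Five minutes of baseline come first, followed by 1 µM WIN for 2 minutes. I'll switch it off by the clock, with no wait for a plateau.

3. I'll average the sweeps over the dip, keeping failures, and compare with baseline windows of the same size. A sensitive input, putatively cholecystokinin, should lose about 40%.

4. I'll wash with no CB1 antagonist, expecting recovery in roughly 5 minutes. Nothing else goes on until the amplitude is steady at its original level. If it never returns, the recording is out.

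5. Next comes 10 µM baclofen for 5 minutes, measured over minutes 3–5. Roughly 90 pA of outward current will confirm postsynaptic GABAB activation.

6. I'll replace it with 5 µM CGP-55845 for 5 minutes and look for recovery, to separate inhibition from rundown.

7. WIN-insensitive inputs will finish with 10 µM arecaidine but-2-ynyl ester tosylate for 5 minutes. A fall of about half supports a putative parvalbumin identity.

Baclofen still inhibits sensitive inputs strongly after the wash, but a small bias from leftover WIN hasn't been ruled out. Since the comparison rests on exact sizes, I'll interleave controls that get baclofen first. For each cell I'll calculate 100 × (1 − baclofen mean / preceding mean), and compare the classes with those controls alongside.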